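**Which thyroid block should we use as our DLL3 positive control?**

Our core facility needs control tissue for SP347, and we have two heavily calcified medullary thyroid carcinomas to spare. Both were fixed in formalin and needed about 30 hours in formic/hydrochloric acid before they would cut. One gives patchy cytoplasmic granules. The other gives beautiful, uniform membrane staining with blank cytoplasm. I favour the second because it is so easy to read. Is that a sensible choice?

**Best answer:** Hold that block as indeterminate. Thirty hours in that acid can give DLL3-negative cells membranous SP347 staining, so your control might contain no target at all. Real expression is typically granular and cytoplasmic, as in your first tumour. The acid also weakens true staining, so the second tumour is not proven negative. Stain an undecalcified portion to find out, and choose routinely processed tissue with cytoplasmic granules as your control. This artefact is known only from limited cell line work, but you can check by treating known negative material identically.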